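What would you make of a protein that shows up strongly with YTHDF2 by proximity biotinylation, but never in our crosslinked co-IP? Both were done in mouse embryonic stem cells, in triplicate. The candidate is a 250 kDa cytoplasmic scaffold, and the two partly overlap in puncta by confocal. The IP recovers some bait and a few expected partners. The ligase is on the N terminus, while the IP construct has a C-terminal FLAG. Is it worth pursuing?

It's worth one focused round of validation, provided it is enriched over a cytoplasmic ligase-only control at similar expression. My best guess is that it shares RNA granules with YTHDF2 without binding it tightly. Biotinylation accumulates over time and reaches further than a crosslinker, although large scaffolds are also common background hits.

The next possibility is that the crosslinked complex pellets during clearing, whereas harsher extraction recovers it in the proximity experiment. Blot whole lysate, cleared input, pellet and eluate for both proteins, using a 3 to 8% gel and wet transfer for the scaffold. If it's in the pellet, reduce the crosslinker and sonicate before spinning. If you use DSP, titrate over 0.5 to 100 µM alongside an uncrosslinked sample, since large RNA-protein assemblies may need nearer 10 µM than the usual 1 mM to stay soluble. If the scaffold is soluble, try the reciprocal IP with and without RNase, since your modest bait recovery could hide a minor partner.

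Tag position could also matter. YTHDF2's disordered N-terminal region recruits effectors and its C-terminal domain binds methylated RNA, so the constructs may behave differently. Immunoprecipitating the ligase fusion you already have is a quick check.

If the IPs stay negative, try reciprocal proximity labelling, or compare wild-type YTHDF2 with an RNA-binding mutant to test RNA dependence. I'd invest further if depleting the scaffold changes YTHDF2 localisation or target mRNA decay, and otherwise report it simply as a proximity partner.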